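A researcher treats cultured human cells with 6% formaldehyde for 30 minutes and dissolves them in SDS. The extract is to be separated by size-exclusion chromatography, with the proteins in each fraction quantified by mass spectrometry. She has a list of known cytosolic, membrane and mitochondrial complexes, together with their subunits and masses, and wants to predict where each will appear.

**Question 1. Which complexes can she expect at their assembled size?**

She can expect this only of those whose subunits have been covalently joined, because SDS pulls the rest apart. Many qualify, including eIF3, integrins and the inner-membrane MICOS complex. Yet even strong fixation can fail for assemblies in or facing the mitochondrial matrix. She should predict late, monomer-sized peaks for small mitoribosomal subunit proteins and most of Complex I, and consider other matrix complexes doubtful. Using assembled mass could overestimate their apparent size more than tenfold.

**Question 2. How should she set up the experiment so that her predictions can be trusted?**

Above all, she needs a known complex from every compartment of interest as a control. She titrates formaldehyde by immunoblot until most tubulin exceeds dimer size while most GAPDH is no bigger than a tetramer. Those two vouch for the cytosol alone, so she checks the other controls separately. She then extracts with 4% SDS, never exceeding 37 °C, and both calibrates and separates in 0.2% SDS, since denaturation changes apparent size. A 1,000 Å column covers about 8 kDa to 2 MDa. Crosslink reversal at 95 °C waits until after fractionation.

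**Question 3. How does she recognize a complex that fell apart, and what follows?**

She computes R = apparent peak mass / monomer mass. An R near one across the subunits points to dissociation. Peaks in the void, or with R of about two or less, are excluded from interaction prediction. She also finds the median pairwise Pearson correlation of subunit profiles, checking position because similar monomers correlate too. A complex that is monomeric here but whole in a native separation probably had too few links, so she uses its native data. Other concentrations or NHS-diazirine reagents are untested remedies. The matrix pattern rests on little evidence and its cause is inferred, so she should repeat the native check for any new cell line or crosslinker.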